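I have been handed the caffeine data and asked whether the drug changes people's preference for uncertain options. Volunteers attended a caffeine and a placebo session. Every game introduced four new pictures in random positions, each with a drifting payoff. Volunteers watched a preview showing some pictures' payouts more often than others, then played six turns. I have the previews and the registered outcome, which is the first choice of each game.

My first thought is whether repetition could pass for dislike of uncertainty. That happens in a continuous bandit, where people return to arms chosen several trials ago, regardless of reward, and those arms are also the best known. A drug that weakens this habit can conceal a fall in exploration. There I would need a decaying trace of past choices, with drug shifts on its weight and update rate.

Here, though, I am analysing the first choice among new pictures. None has ever been chosen, so every trace would be zero. Uncertainty comes from the preview, and random placement keeps any position habit from lining up with it. The ordinary model will do.

1. I will run a Kalman filter through each preview, starting all four pictures from the same prior. When a payout r appears, the gain is K = v/(v + s²), where v is that picture's current variance and s² is the observation noise variance. Its mean becomes μ + K(r − μ), and its variance becomes (1 − K)v. Between steps, I will add the drift variance for every picture.

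2. I will model the first choice as P(i) ∝ exp[β(μ_i + φ√v_i)], where β is inverse temperature and φ is directed exploration.

3. I will estimate β and φ hierarchically, with a within-person caffeine shift on each. Both must be free, or noisier choosing could be misread as a changed taste for uncertainty.

4. I will simulate choices from the actual previews and refit them, checking that known shifts come back and that a shift in β alone does not appear in φ.

5. I will check convergence and compare predicted with observed choices of the least-known picture in each session.

Then I can report the group shift in φ with its interval.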